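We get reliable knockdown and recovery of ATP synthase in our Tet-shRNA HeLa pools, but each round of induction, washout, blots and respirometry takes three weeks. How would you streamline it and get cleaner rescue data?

Stagger the dox starts so that never-induced, knockdown and washout cells all finish together, giving you one respirometry plate and one blot from the same suspensions. Start replicates a week apart from a banked batch, and three rounds should take about five weeks.

Recovery is usually the slow part, so find the lowest effective dox dose (try 10 to 200 ng/mL) and replate at washout, since dox lingers on cells and plastic. Include a dox-treated non-targeting control.

For cleaner rescue, stably express an shRNA-resistant cDNA of your subunit at near-normal levels and compare it with empty vector under continuous dox. That tests specificity, avoids poor responders overgrowing during recovery, and lets you skip routine washouts. Keep it untagged, as tags can disrupt assembly, and use oligomycin-sensitive respiration as your main readout.

Washout can overstate rescue, since dox inhibits mitochondrial translation and may hurt depleted cells more than controls. Evidence is mixed, so check using siRNA in parental cells with and without dox.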